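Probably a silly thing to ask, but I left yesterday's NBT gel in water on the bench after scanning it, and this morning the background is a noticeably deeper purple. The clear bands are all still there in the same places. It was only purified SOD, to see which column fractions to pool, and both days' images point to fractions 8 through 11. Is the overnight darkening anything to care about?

No, the darkening is normal, so go ahead and pool fractions 8 through 11. Residual riboflavin and NBT in the gel keep reacting under room light, depositing more purple formazan in the background. Your clear bands stayed put and both images agree, so there is no need to repeat it. Keep yesterday's scan as your record, since further development can make faint bands harder to see.

If you want to keep a gel next time, rinse it in a few changes of water after scanning and store it wet, wrapped in foil, at 4 °C.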